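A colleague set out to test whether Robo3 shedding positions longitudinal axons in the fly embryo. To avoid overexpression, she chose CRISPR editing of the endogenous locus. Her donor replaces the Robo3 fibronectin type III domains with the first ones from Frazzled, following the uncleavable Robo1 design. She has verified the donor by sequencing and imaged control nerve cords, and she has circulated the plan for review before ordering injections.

Hold the injections and redesign the donor around a mapped Robo3 cleavage site. In cultured cells, this swap leaves Robo3 cleavage intact and removes detectable binding to RPTP69d, which normally increases surface Robo3. Endogenous expression gives no reason to expect either defect to disappear, so misplaced axons could be wrongly blamed on blocked shedding.

Express Robo3 with a different tag at each end, and size deglycosylated fragments from cells and medium against truncation standards. Make several small edits at the inferred site, sparing the fibronectin domains where possible.

Advance an edit only if it reduces both released ectodomain and the cytoplasmic tag ratio, fragment / (fragment + full-length), at comparable expression. It must also co-immunoprecipitate Slit and RPTP69d, and show the normal RPTP69d-driven rise in biotinylated surface receptor over input. The existing chimera can serve as the negative control for RPTP69d binding.

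These findings provide no validated uncleavable Robo3 and do not establish how the chimera behaves in flies. Confirm resistance in neural tissue from any edited line.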